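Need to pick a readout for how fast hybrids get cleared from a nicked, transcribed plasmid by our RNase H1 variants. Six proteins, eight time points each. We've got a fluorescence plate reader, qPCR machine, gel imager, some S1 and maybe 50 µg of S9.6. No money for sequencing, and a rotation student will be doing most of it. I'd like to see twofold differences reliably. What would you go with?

I'd use an S9.6 dot blot and compare clearance half-times. Single dots are noisy, but three independent time courses should resolve twofold differences, and each replicate fits on one membrane.

1. Prepare one batch of transcribed plasmid, clean it up, and freeze aliquots.

2. Pilot wild type across tenfold dilutions, aiming for a half-time near five minutes.

3. Run all proteins at that concentration, sampling at 0, 1, 2, 4, 8, 15, 30 and 60 minutes into EDTA (25 mM final).

4. Spot about 50 ng on charged nylon and UV crosslink. Include no-enzyme and fully digested controls, plus a twofold substrate dilution series on every membrane.

5. Probe with 5 mL of S9.6 at 0.5 µg/mL, which gives you about twenty blots. Convert unsaturated signals using the standards, then fit the decays.

During the pilot, also run the substrate with and without RNase H on agarose, staining afterwards. If you see a clean shift that tracks the blot, gels are cheaper and easier, though nicked plasmids may shift little. A fluorophore and quencher hybrid oligo in the plate reader gives more precise rates, but only suits you if the plasmid context is dispensable.

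Skip S1, which also cuts opposite the nick. A nicked nontemplate strand can fold on itself and leave the template bare once the RNA is gone, so S1 cutting may even rise as hybrids clear. Also skip immunoprecipitation with qPCR, which would exhaust your antibody.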